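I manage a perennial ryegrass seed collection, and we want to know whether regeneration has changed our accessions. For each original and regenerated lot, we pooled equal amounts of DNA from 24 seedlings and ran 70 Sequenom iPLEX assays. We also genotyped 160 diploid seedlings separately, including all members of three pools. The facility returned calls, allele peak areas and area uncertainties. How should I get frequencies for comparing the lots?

Subtract the reported uncertainty from every peak area before forming any proportion, in seedlings and pools alike. Absent alleles often pick up some area, probably baseline noise, and raw ratios therefore smear homozygotes toward the middle. Subtraction can remove much of that smear while hardly affecting heterozygotes.

Call the corrected A and B areas x and y. Mark an assay missing if they total less than about 3. Otherwise, raise negatives to zero and calculate p = atan2(y, x)/(π/2), working in radians.

Then build a calibration for each SNP from the called seedlings. Join (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1) with two straight lines, and read off each pool's frequency, assigning 0 or 1 beyond the ends. Homozygotes can remain well inside the scale, so adjusting only for unequal heterozygote peaks could suggest diversity that a lot has lost.

The case for subtraction rests on limited cluster evidence. Plot sqrt(x² + y²) against p with and without it, and compare your three reference pools with their members' genotypes. Watch rare alleles particularly, because a faint real peak could be erased.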